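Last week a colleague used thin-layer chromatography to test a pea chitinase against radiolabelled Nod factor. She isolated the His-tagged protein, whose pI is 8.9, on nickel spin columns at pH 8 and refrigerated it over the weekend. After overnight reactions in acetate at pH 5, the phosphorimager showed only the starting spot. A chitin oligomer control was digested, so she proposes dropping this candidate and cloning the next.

Dropping it would be premature. Her control establishes activity on chitin, but a chitinase can pass that test while its ability to cut Nod factors goes unseen. A longer exposure cannot reveal products that never formed.

The repeat needs a new preparation, lysed cold and eluted at pH 7.5, further from the pI. As soon as it leaves the column, she should add its own volume of glycerol and neutralise it to pH 7.0 with 500 mM sodium acetate, pH 4.0. She should use it that day, letting a large dilution deal with the imidazole in place of dialysis.

The reaction belongs in 25 mM potassium phosphate at pH 7.0, with 0.25 µg/mL enzyme, 60 µM Nod factor, 10 µg/mL BSA and 0.5% DMSO. After 12 hours at 37 °C, she can spot the butanol extract beside an empty-vector reaction. Any new product needs confirmation by mass spectrometry using unlabelled substrate.

Support for this remedy comes from a single enzyme, and the contributions of extraction, handling and assay pH have not been separated. She should adopt all three, then try more enzyme and other Nod factors if the lane remains unchanged.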